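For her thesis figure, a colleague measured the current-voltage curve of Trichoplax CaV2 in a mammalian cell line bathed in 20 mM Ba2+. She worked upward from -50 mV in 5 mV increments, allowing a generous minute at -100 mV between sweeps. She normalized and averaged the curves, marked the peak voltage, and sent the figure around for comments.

The marked peak is probably too negative. This channel's Ba2+ current fades with successive pulses even at her one-minute spacing, so the later voltages are underrepresented, and averaging preserves the bias.

She should repeat the series with a 50 ms step to -200 mV immediately preceding each depolarization, which prevents the fading. To confirm this, she can run identical +10 mV pulses with and without that step, checking that it keeps amplitudes level and that the seal holds. The new curve should peak around 0 mV.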